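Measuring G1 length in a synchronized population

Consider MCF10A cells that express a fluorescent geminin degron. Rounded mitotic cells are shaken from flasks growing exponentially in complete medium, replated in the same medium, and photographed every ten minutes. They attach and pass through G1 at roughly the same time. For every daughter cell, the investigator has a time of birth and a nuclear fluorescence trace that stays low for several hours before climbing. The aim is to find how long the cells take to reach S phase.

The standard approach takes the beginning of the climb as S-phase entry, and its weakness is that the reporter responds to APC/C-Cdh1 inactivation, which need not coincide with DNA synthesis. The two separate in MCF10A cells during the first cycle after prolonged mitogen starvation, when EdU incorporation becomes detectable about an hour after the signal starts to rise.

These cells, however, came from an exponentially growing culture and remained in complete medium. Shake-off synchronizes them by selecting those already dividing, so they have no starvation to recover from. In cycling cells the reporter's rise and the start of replication roughly coincide, and the standard reading is appropriate.

Fit the region around the start of each sustained climb with F(t) = a + b·t + c·max(0, t − t0). Here a and b describe the baseline, c is the added slope, and t0 is the onset. Use one fitting procedure for all cells, and calculate G1 length as t0 minus birth time. Report the distribution without an offset. Adding an hour would simply overstate G1 by about that much.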